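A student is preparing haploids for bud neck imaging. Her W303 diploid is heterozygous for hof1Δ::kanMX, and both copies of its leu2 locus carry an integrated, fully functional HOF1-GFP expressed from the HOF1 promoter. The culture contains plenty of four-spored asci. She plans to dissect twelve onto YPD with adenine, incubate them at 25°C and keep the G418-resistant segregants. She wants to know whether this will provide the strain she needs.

Question 1. When does a cross involving hof1Δ call for something other than rich plates?

Answer. It does when W303 spores will be left without Hof1 function. Such spores die on YPD at 25°C, even with extra adenine, although most form colonies at that temperature on synthetic glucose medium. They should be dissected onto fully supplemented synthetic plates and kept on that medium afterwards.

Question 2. Will any of this student's spores be in that position?

Answer. They will not. Every spore receives one copy of the leu2 locus, and both copies carry working HOF1-GFP. A spore that inherits the deletion therefore still makes functional Hof1. Had the construct been heterozygous and unlinked to HOF1, about half of the deletion spores would have lacked it.

Question 3. How should she proceed, and how can she confirm normal recovery?

Answer. She should dissect onto YPD as planned, then replicate the colonies onto G418 plates. Complete tetrads should contain two resistant and two sensitive segregants, so dividing the resistant total by the sensitive total should give about one. She can grow her chosen strains in YPD for freezing.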